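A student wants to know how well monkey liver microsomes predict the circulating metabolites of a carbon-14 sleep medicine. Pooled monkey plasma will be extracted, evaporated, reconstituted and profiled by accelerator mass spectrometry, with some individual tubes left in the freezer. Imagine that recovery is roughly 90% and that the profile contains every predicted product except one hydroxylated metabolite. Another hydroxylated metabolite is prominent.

**1. Is the missing metabolite a failed prediction?**

That conclusion is premature. Recovery measures label, so one metabolite can fit inside the unrecovered tenth, and one hydroxylated compound's survival says little about another's. In human plasma, ribociclib's N-hydroxylated metabolite stays prominent while an unstable hydroxylated one can go unseen, in all likelihood lost during processing. The student should check for the same behaviour here.

**2. How can the processing be tested?**

Divide plasma spiked with the microsomal incubate between the full procedure and one cold precipitation without evaporation. Using replicates and the same LC-MS, measure the metabolite and its suspected breakdown product against parent. A shortfall after the full procedure shows loss. A matching product increase favours conversion, though lost material need not convert at all.

**3. How should the prediction be scored?**

First try LC-MS on freshly thawed tubes, using the short preparation if it keeps the metabolite intact. Detection confirms the prediction, without giving an amount. Absence supports a level below the detection limit only if the metabolite demonstrably survives storage and workup and no other peak masks it. Until then, leave it unscored.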